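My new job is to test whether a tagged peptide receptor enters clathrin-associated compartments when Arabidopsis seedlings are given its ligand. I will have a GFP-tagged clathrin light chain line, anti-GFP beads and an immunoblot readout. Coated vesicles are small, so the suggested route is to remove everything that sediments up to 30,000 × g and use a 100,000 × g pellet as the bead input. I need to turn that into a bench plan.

I should save the 30,000 × g pellet as well and run a pull-down from each before choosing. In Nicotiana benthamiana infected with Phytophthora infestans, tagged RXLR effectors co-purify with clathrin chiefly from that pellet and poorly from the later one, although both crude pellets contain bait and effector. My own hunch is that those effectors ride in bigger compartments, late endosomes for instance, which sediment early. A seedling receptor might favour either fraction, so I'll set it up as follows.

First, I'll make one cold, detergent-free extract from treated seedlings and filter it. I'll clear it for 10 min at 1,000 × g and then for 40 min at 16,000 × g. Skipping those spins would change what lands in the next pellet.

Next, I'll spin the supernatant for 1 h at 30,000 × g, put that pellet on ice, and spin the remaining liquid for 1 h at 100,000 × g.

I'll resuspend the pellets separately, still without detergent. Each gets 1 h with 20 μL of control beads to remove sticky material, followed by a night at 4 °C with 20 μL of anti-GFP beads. Then I'll wash and elute them identically.

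Eluates from equal weights of seedlings will share one gel, and I'll probe for receptor, clathrin bait and an endoplasmic reticulum marker. I'll check Golgi and chloroplast markers too. Crude pellets are mixtures of membranes, so finding the receptor there would not establish association. As a negative control, I'll process bait seedlings expressing an extracellular protein with the receptor's tag, which should be absent after capture.

If the two eluates give similar amounts of receptor and are clean, I'll keep using both. Otherwise, the ligand experiment will use the fraction that delivers more receptor without the endoplasmic reticulum marker.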